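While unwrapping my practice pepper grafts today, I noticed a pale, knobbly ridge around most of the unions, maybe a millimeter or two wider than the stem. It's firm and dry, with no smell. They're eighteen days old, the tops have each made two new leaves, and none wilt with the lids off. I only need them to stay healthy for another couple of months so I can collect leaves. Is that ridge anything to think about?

That ridge is almost certainly callus, the wound tissue that knits a graft together, and it's normal at eighteen days. A firm, dry collar a millimeter or two wide is common on peppers. Two new leaves and no wilting with the lids off tell you that water is crossing the union well, so these grafts have taken.

The ridge will probably turn tan and corky and become less obvious as the stem thickens, though it may always show. Don't trim or scrape it. Leave the wraps off so they can't pinch, and if a union still flexes, put a loose clip on it for another week. A thin stake with ties above and below the join is worthwhile, because a knock while you're picking is the easiest way to lose one.

From here, treat them as ordinary pepper plants. Bring them into full light over about a week, keep them around 22 to 26°C, and feed with a balanced fertilizer every week or two. Water the mix rather than the stem, and keep the union well above the surface when you pot up. Some of the knobs may be root initials, which normally stall in dry air. If any grow out, snip them before they reach the soil.

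Pinch off shoots that sprout below the graft, since they compete with the top and could get into your samples by mistake. Removing flower buds will also keep the leaves coming. I'd wait another week or two before collecting, then use scissors, steady the stem, and take no more than about a quarter of the foliage at once.

I'd only look again if a union turned soft, dark or wet, or kept swelling while the top yellowed and stalled. Those would suggest rot or a poor connection, respectively, and nothing you describe points to either. They should comfortably last the couple of months you need.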